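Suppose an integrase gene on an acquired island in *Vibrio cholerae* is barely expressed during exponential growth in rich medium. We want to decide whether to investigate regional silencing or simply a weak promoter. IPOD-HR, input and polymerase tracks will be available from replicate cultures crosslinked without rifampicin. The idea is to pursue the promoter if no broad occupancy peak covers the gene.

First call extended domains below zero as well as above it, keep them apart, and ask whether the integrase lies in either kind. The reason comes from how the track is made.

The assay collects crosslinked DNA at a phenol-chloroform interphase. If a locus has abundance A and recovery r, its input coverage is proportional to A and its interphase coverage to A × r. Dividing cancels A, so the normalised log ratio says only whether recovery is above or below the baseline. Silent DNA can fall on either side. For one strain at any rate, these growth conditions give both GC-richer quiet domains that are enriched and AT-richer quiet domains that are depleted, many of the latter at H-NS sites. A missing peak therefore cannot exclude silencing.

Next, establish whether any trough means what it appears to. Subtracting polymerase can lower a score, so use the signal from before subtraction. Chance dips seldom repeat, so plot replicates individually. Ratios from few reads are unstable, so display input coverage. Silent DNA should have little polymerase, so display that too. Examine known silenced islands and then the integrase. A repeatable, well-covered, polymerase-poor trough is a silencing candidate, whereas one that fails any test supports no inference of binding.

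Then put the locus in context. Compare AT content in each domain class with sequence belonging to neither, using 1,000 random placements that retain the count and sizes of domains and exclude the opposite class.

Finally, since a ratio names no protein, consult any H-NS ChIP-seq and *hns* deletion polymerase data over this domain's wild-type limits. The deletion increases polymerase in only some domains of each sign, so this locus needs its own inspection.

We will pursue regional silencing if the gene lies in a quiet positive domain or a validated negative one, and otherwise start with the promoter.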